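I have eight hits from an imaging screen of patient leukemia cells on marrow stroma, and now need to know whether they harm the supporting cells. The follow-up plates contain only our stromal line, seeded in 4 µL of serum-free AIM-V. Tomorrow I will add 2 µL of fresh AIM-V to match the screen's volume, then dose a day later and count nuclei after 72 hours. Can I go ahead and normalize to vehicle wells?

Yes, go ahead with fresh medium. Stromal layers are at risk of detaching when primary leukemia cells are added in fresh serum-free medium, and in those cocultures it helps to suspend the leukemia cells in stroma-conditioned medium. Your follow-up plates receive no leukemia cells, and stroma alone stays intact under this handling. Add the 2 µL gently, keep the solvent concentration equal across wells, and divide each treated count by the mean vehicle count on its plate. Read a reproducible, dose-dependent decline as an effect of the compound on the stroma.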